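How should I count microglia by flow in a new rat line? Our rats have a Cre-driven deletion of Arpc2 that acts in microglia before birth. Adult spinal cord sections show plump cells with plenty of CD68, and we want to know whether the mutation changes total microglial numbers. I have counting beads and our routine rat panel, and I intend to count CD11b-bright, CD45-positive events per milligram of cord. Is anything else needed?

Your count could mistake loss of a marker for loss of cells. In mice, microglia that develop without Arp2/3 can remain CD45-low despite looking reactive, while a subset becomes markedly CD11b-low. Support comes from a single mouse model, so in rat cord this is a possibility to test.

Start from live CD45-positive singlets and exclude lymphocytes, monocytes and granulocytes with markers validated for rats. Then display all CD11b intensities, locating background with a fluorescence-minus-one control. Avoid requiring P2RY12 or TMEM119, and do not assume CD45 has risen.

If the CD45-low band splits, count both parts. Cells per milligram equal (low + high events) × (beads added/beads counted), divided by the milligrams of tissue represented in the tube. Also give each rat's low/(low + high) and both markers' intensities per gate, alongside Cre-only controls.

Finally, count cells in sections, where dissociation cannot bias recovery. Use IBA1 if it agrees with nuclear PU.1 in both genotypes, and otherwise use parenchymal PU.1. Score CD11b only after identifying the cells.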